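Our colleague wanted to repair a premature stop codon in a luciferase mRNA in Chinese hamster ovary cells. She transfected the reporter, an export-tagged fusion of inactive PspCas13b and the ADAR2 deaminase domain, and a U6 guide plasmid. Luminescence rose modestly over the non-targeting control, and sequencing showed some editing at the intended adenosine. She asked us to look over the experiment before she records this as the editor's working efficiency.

Her figure may reflect guide supply more than the editor's ability. The fusion is cytoplasmic, but U6 guides largely remain in the nucleus. She should keep the protein and move the guide into a modified U1 cassette, whose transcripts are capped and exported.

To build it, she should follow the human U1 promoter, about 400 bp, with adenosine at +1, a 30-nucleotide spacer and the direct repeat. The guide replaces all of the snRNA body, including stem-loop 4 and the Sm site, which would cause re-import. She should finish with the native downstream region of about ten nucleotides and the U1 3′ box, adding no other terminator or polyadenylation signal. Lengthening the spacer to 50 nucleotides is likely to hurt.

She should then measure editing with the same spacer under both promoters, each against its own non-targeting guide. A gain of roughly threefold is plausible for a reporter, enough to justify recloning. That expectation rests on human cell lines, so her side-by-side test must settle the size in hamster cells.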